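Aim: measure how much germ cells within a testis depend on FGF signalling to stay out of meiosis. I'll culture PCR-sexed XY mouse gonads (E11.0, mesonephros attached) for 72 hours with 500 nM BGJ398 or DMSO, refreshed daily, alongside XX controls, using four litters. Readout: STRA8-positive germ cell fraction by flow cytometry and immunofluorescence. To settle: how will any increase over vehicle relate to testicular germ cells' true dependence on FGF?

I'm thinking about what inhibitor culture assumes: that the organ keeps its identity while I remove one signal. That is reasonable for an established testis, but an E11.0 XY gonad is still deciding. Sry is only just rising, and FGF9 acting through FGFR2 is needed to sustain SOX9 and oppose WNT4.

Could the drug therefore reverse the supporting cells' sex? It would only need to weaken Sertoli differentiation enough to lower CYP26B1, and 500 nM BGJ398 throughout this window will probably do at least that. Retinoic acid from the attached mesonephros would then survive and induce STRA8, even if germ cells had no need for FGF themselves. Neither DMSO nor XX controls would separate these routes.

So I expect any increase to overestimate testicular germ cells' true dependence, possibly greatly, because many will be responding to a partly or largely ovarian environment. I'd check SOX9, AMH, FOXL2, cords and Cyp26b1, and add treatment from about E12.5, when Sertoli identity is firmer. That later start could underestimate dependence, since germ cells are already committing. For the real measurement, I'd delete the relevant FGF receptors specifically in germ cells and confirm that the surrounding testis stays normal.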